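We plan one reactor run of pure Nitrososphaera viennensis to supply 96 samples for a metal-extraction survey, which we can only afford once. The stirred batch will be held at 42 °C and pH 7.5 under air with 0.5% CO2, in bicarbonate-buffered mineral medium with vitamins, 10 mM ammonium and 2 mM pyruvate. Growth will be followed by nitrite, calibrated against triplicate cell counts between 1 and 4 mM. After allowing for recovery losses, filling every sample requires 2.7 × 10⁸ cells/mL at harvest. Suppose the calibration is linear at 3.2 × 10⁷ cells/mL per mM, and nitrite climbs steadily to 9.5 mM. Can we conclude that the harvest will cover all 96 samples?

We start with the arithmetic. At 3.2 × 10⁷ cells/mL per mM, 9.5 mM nitrite predicts about 3.0 × 10⁸ cells/mL, roughly 13% above our requirement. Recovery losses are already included, so we need not subtract them again. But our calibration ends at 4 mM, where we have about 1.3 × 10⁸ cells/mL. More than half the predicted harvest is extrapolated, and if the yield over the remaining 5.5 mM falls by just a fifth, we come up short.

Now we ask whether that could happen. The temperature and pH suit this organism, pH control handles the acid produced, and bicarbonate with continuous CO2 should supply ample carbon. Pyruvate protects against peroxide, and an aerated, stirred culture at this density is unlikely to lack oxygen. In a pure culture we also have no nitrite oxidizers to distort the readout.

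What we cannot dismiss is that nitrite records energy metabolism, which can continue after cell division slows. Late in the batch, the cells face more than twice the highest calibrated nitrite concentration, dwindling ammonia and possibly depleted trace nutrients. Any of these could divert energy toward maintenance and lower the cell yield per mole oxidized. The steady climb does not reassure us, because a constant number of active cells can produce nitrite at a constant rate. Nor can we make up much of a deficit by waiting, since only about 0.5 mM ammonium remains at most.

So we cannot conclude that all 96 samples are covered. We should count cells directly as nitrite passes about 7 mM and again just before harvest, and commit to the survey only if the measured density clears 2.7 × 10⁸ cells/mL by more than the counting error. On nitrite alone, we run a real risk of underfilling a survey we cannot repeat.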